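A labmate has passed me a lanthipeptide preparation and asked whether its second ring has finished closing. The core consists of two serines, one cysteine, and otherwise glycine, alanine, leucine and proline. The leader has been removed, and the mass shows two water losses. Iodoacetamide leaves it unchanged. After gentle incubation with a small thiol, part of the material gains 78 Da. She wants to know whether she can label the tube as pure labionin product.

The ordinary reading is that the adduct marks leftover dehydroalanine (Dha). That reading becomes unsafe when a dehydrobutyrine sits in the ring beside the central labionin residue, because cyclization can activate it and make fully closed product take up thiol. Dehydrobutyrine comes from threonine, however, and this core has none. Both water losses belong to serines, and a complete labionin consumes both resulting double bonds. I can use the ordinary reading here.

First, I will confirm that the iodoacetamide reagent worked, using a peptide with a free cysteine. The missing +57.02 Da shift then tells me that our cysteine is tied up. Suppressed fragmentation across that region would support a thioether ring. The likely reactive species is thus lanthionine with one Dha remaining, which weighs the same as labionin.

Second, I will mix about 10 µM peptide with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, alongside a sample without thiol. I will measure the +78.01 Da product by LC-MS at one and five hours.

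Third, I will work out f = adduct/(adduct + unreacted), treating the two species as ionizing about equally. If f has leveled off, it estimates the share with an unclosed second ring. If it is still climbing, it is only a lower bound, and I will take a later sample.

Fourth, I will fragment the adduct to locate the addition as far as the ring allows. I will also hydrolyze and derivatize some untreated peptide for LC-MS, where lanthionine would corroborate incomplete closure and labionin would give positive evidence for the finished form.

Meanwhile, I will tell her not to label the tube as pure. The adduct points to residual Dha, and the preparation needs further purification or another attempt at cyclization.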